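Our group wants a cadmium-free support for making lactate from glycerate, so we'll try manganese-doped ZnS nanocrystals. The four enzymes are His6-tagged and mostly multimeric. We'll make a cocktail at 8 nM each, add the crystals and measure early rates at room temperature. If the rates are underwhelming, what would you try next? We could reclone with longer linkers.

Before recloning, consider that a cocktail leaves the layout of the clusters to a scramble for surface. When binding is swift and hard to undo, the outcome of that scramble probably lasts. Your tags should grip ZnS in this way, so perfectly good enzymes could be stranded away from the ones that feed them. You might then spend weeks on linkers that were never at fault.

On ZnS-coated particles, flux can rise above the cocktail's when enzymes go on in the order in which they act, and fall below it when that order is inverted. I can only suspect the same of your crystals, particularly as other groups get mixed results.

To find out, give buffered crystals one enzyme every 10 minutes, first step first, mixing gently. Beside that, set up a tube that receives a quarter of the crystals, enzyme one, another quarter, enzyme two, and so on at the same intervals. This can add to the gain on quantum dots, presumably by incorporating more enzyme. Run unshaken triplicates against cocktail and crystal-free controls, holding enzyme concentrations and final incubation constant, and carry the fastest forward.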